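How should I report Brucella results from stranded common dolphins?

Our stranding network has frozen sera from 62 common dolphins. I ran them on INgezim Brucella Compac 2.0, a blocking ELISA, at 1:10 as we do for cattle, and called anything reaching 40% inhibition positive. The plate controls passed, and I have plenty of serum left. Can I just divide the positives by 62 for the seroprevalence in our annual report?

Best answer: Your 1:10 is a livestock dilution, and these are dolphins. At that strength, expect somewhere around 5 to 10% of unexposed dolphins to test positive, and more at 1:5. Their serum probably obstructs the kit's antibody nonspecifically or through cross-reactions, which the plate controls cannot reveal.

Rerun the sera at a final 1:20, using 5 µL serum and 95 µL diluent per well. Keep the 40% cut-off, with inhibition calculated from optical densities as 100 × (1 − sample / negative control). Don't dilute further for safety, because infected animals start slipping through at 1:40.

Call the setting provisional in your report, since it rests on few confirmed infections. To check it, borrow sera from culture-positive dolphins and from dozens of captive dolphins with no wild contact, no suggestive illness and earlier negative serology. Run duplicates at 1:5, 1:10, 1:20 and 1:40. Of the dilutions with no false positives, take the one that catches the most infected animals. Your own strandings cannot serve as negatives, because their status is unknown.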